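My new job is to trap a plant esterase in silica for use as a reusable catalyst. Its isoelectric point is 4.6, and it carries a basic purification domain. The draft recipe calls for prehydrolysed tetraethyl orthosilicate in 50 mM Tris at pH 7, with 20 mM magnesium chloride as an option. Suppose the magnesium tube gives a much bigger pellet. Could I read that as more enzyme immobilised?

I need to assay the supernatant and wash, then subtract their protein from my input. Pellet size cannot tell me that. With acidic Ag85b fused to a basic domain, Tris gives almost no filterable powder, and magnesium adds precipitate while most protein stays uncaptured. Glycine captures that fusion almost fully.

For my esterase this is only a risk, so I'll run 1 mL duplicates in both Tris mixtures and in 50 mM glycine at pH 7.4, using blanks and buffer-matched standards. I'll take forward whichever leaves the least enzyme in the liquids, provided the solid is active.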